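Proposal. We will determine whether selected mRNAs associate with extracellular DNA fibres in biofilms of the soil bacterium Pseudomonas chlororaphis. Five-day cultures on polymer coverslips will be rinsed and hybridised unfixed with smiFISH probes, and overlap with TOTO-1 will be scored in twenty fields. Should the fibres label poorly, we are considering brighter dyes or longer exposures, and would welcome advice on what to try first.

Review. The molecules of interest are, by your own hypothesis, part of a complex. A probe registers only what it can touch, so complexed material is liable to be undercounted. People who blot intact membrane channels meet a similar difficulty: an antibody can miss an assembled channel that is really there, possibly because adjoining subunits bury its sites.

In your samples the DNA could be occupying the bases that the probes must pair with. Brighter dyes would do little for probes that never bind, and you might abandon a real association.

This happens in P. aeruginosa, whose matrix mRNA is shielded by fibre DNA until a partial digestion, at 0.05–0.1 mg/mL DNase I, exposes it. Your species may differ, so make that the first thing you test. Before hybridisation, incubate sister cultures with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, with a scrambled probe at every dose. If the RNA is covered, only the specific signal should climb. Excess enzyme destroys the fibres, so check them against the untreated culture and stop at the first dose giving convincing signal on continuous strands.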